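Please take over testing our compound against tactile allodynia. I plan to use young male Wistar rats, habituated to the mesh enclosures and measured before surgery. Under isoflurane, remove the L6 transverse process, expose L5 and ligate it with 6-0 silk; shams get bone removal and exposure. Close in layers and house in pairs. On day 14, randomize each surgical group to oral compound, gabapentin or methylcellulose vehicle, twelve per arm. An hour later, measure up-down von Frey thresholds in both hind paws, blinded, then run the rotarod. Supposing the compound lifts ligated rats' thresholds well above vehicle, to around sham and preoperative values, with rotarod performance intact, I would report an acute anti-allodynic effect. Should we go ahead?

Let's follow a rat from surgery to the test. It has muscle retracted and bone removed, and either could leave it sore or irritate the neighbouring L4 nerve. But shams undergo the same approach, two weeks allows most wound pain to settle, and preoperative thresholds will reveal any lingering sham sensitivity. Isoflurane is long gone by day 14, while allodynia from L5 ligation should be well established. The L4 nerve still supplies the paw, so the rat can feel the filament and withdraw.

On test day, we pick it up, dose it and put it on the mesh. Handling could briefly raise its threshold through stress, but the enclosure is familiar, an hour passes, and vehicle animals get the same treatment. That hour is also reasonable for oral gabapentin to act. Our compound might peak at another time, which would complicate a negative result but would not undermine the positive one you describe.

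Could the rat feel the filament and simply be too drowsy or weak to respond? The rotarod follows directly, at roughly the same drug exposure, so substantial impairment should show. Because it comes second, the exertion cannot affect the thresholds. General numbness is another possibility, and the opposite paw and compound-treated shams help us look for it, although normal thresholds may sit near the filament ceiling. That would limit a claim of selectivity for neuropathic pain, but you are claiming only an acute reduction in allodynia. Spontaneous recovery or uneven ligation is also an unlikely explanation, since we compare with randomized, ligated vehicle animals on the same day.

I am fairly confident that none of these risks warrants a change, so we should go ahead as planned. Thresholds well above vehicle and near sham and preoperative values, with intact rotarod performance, would support an acute anti-allodynic effect in these male rats.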